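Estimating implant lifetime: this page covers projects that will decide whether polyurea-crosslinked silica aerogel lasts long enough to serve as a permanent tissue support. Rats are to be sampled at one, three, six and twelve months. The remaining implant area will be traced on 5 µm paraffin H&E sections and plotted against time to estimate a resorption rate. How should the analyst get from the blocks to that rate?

1. Establish the slide coating before tracing anything. This aerogel readily falls off poly-L-lysine, silane and Superfrost slides early in staining through poor adhesion, so a fitted rate could describe material lost at the bench.
2. Request egg albumin-coated glass by name, because it retains the implant through to the coverslip.
3. Confirm retention on a block with visible aerogel. Dry and stain alternating sections on albumin and ordinary slides together, viewing them before dewaxing and after coverslipping. This separates cutting or transfer losses from staining losses. Continue only with a slide type that keeps the material.
4. Replace slides lacking their implant with recuts on albumin, since a gap alone does not demonstrate resorption.
5. Enter specimens that cannot be recut as not assessable. Entering zero would make the implant seem shorter-lived.
6. Compare the areas with implant size and condition at retrieval, which slide loss cannot affect.
7. Fit area against time using only comparable section planes in which preparation loss has been ruled out, and base the lifetime decision on that fit.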